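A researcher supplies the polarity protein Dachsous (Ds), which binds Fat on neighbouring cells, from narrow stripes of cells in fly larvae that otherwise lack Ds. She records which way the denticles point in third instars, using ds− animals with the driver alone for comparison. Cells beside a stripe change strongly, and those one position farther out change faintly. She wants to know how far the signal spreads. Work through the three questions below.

**1. Her essential step is to express the identical transgene in fat mutants (ft−). Why?**

Ds–Fat bridges cannot form in these animals, so any change there arises some other way. Faint distant changes can appear even when signalling is impossible. Her present comparison would credit them to the signal and overstate its spread.

**2. What else must she raise, and what does she calculate?**

She needs ft− animals with the driver alone, since the two mutants differ before any transgene is added. Starting with at least five background-matched larvae per genotype, she scores each row blind as (anterior − posterior)/(all denticles, including sideways ones). She finds the change caused by the transgene within each mutant, then subtracts the ft− change from the ds− change. Confidence intervals are calculated across larvae.

**3. When may she claim a spread of two cells?**

The remainder at that distance must point toward the source, with an interval excluding zero, and the intervening cell must respond. Otherwise she reports no detectable propagation. A small sample cannot exclude weak relay, and the subtraction assumes similar nonspecific effects in both mutants.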